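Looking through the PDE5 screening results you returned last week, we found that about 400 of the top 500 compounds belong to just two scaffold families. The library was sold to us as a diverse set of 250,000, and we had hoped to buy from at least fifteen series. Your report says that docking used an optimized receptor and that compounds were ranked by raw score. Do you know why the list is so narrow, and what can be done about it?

The likeliest cause is that optimization shaped the receptor around one ligand, favoring its relatives. Raw scores also reward large, greasy molecules, and even diverse libraries contain big analog families.

To distinguish these, compare both families with the ligand used for optimization, plot score against heavy atom count, and check their share of the library. Resemblance suggests receptor bias, best fixed by redocking against three to five PDE5 structures with different ligands. A strong size trend calls for ranking within size bands.

You may well get fifteen series without redocking. Cluster the top 5,000 by scaffold and choose three to five compounds from each of about twenty clusters, favoring poses that hydrogen bond to Gln817 and stack against Phe820. Include both dominant families, since they may be real binders.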